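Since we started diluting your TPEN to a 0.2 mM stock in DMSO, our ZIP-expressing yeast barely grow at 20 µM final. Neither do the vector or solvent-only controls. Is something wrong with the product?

The likely culprit is the DMSO. Reaching 20 µM from a 0.2 mM stock is a tenfold dilution, so your cultures contain 10% DMSO, enough to inhibit yeast strongly. Your solvent-only control fails without any TPEN, so these results don't suggest a fault with the product.

For the next run:

1. Make a 10 mM stock, which is about 4.25 mg of TPEN per mL of DMSO, or go back to your original concentrate if you still have it. Store small aliquots at −20°C, protected from light.
2. Add 2 µL per mL of medium to give 20 µM TPEN and 0.2% DMSO. If you diluted the stock to avoid pipetting tiny volumes, add 20 µL to 10 mL of medium, mix promptly and dispense that into the wells.
3. Try 0, 5, 10, 20 and 40 µM TPEN, bringing every culture to 0.4% DMSO. The useful dose depends on your strain and the metal content of the medium, and 20 µM may be too much for a zinc uptake mutant. Choose the concentration that best separates your ZIP strain from the vector control.
4. Include a TPEN culture with zinc sulfate in about twofold molar excess. Restored growth supports metal chelation as the cause of any remaining inhibition.

You can confirm the diagnosis in the same experiment by growing the vector strain with no DMSO, 0.4% and 10%, all without TPEN. I would expect the first two to look alike by the next day and the third to lag badly.

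If even 0.4% inhibits growth, try a fresh bottle of DMSO. If the culture without solvent also struggles, check the medium and starter culture, particularly whether the base medium already has too little zinc for your strain. Should you need to avoid solvent altogether, medium containing 1 mM EDTA and 20 mM citrate at pH 4.2, with zinc added back over a range, is a standard alternative for ZIP complementation.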